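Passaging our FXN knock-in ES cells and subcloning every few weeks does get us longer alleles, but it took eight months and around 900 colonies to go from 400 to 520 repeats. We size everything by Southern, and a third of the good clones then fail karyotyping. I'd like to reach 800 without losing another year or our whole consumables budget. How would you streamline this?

I'd stop climbing by subcloning alone, since at 15 repeats a month you have about 19 months to go. Instead, cut once beside the repeat with wild-type Cas9. In mouse ES cells, repair leaves most FXN tracts unchanged but can add 100 to 200 or so repeats in a few percent of clones, so plan on two or three rounds. Nicking is unlikely to help. This doesn't work in everyone's hands, so pilot it first:

1. Bank your best karyotypically normal clones and use two or three as parents.
2. Target unique sequence about 15 bp from the repeat, testing each side separately. Electroporate two million cells with 120 pmol Cas9 precomplexed with 230 pmol guide, without donor or selection.
3. Compare the populations by small-pool PCR before picking anything, and pursue only conditions with more long alleles than untreated cells.
4. Replace routine Southerns with long-range PCR on crude 96-well lysates. Even 800 GAA repeats is only 2.4 kb plus flanks. Start with a 68°C extension for 5 minutes and 25 to 30 cycles, and resolve on 1% agarose.
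5. Pick 200 to 300 colonies around day ten. If hits are rarer than 1%, seed 10 to 20 cells per well, freeze a replica, and subclone only wells with a reproducible larger band. PCR favors short alleles, so first set your pool size by mixing your 520 and 400 cells.
6. Screen hits for common gains by qPCR or ddPCR (8 and 11 in mouse, or 1q, 12, 17q and 20q in human). Reserve Southerns, flank sequencing and full karyotypes for the two or three you advance. Cut-site indels are common, so recheck the guide site between rounds and keep cut but unexpanded siblings as controls.

Freeze hits immediately, and check whether the karyotype failures share a parent, because you may be repeatedly recovering one abnormal subpopulation.

If two rounds bring no substantial jump, retarget an early-passage line with a full-length repeat, preferably by cassette exchange. Grow the donor in a low-copy or linear vector in a repeat-tolerant strain at 30°C or below, and size every prep. Lower oxygen and fewer passages afterward should also help preserve the karyotype. If you don't need this exact background, you could instead obtain patient iPSCs carrying around 800 repeats, ideally with a corrected control.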